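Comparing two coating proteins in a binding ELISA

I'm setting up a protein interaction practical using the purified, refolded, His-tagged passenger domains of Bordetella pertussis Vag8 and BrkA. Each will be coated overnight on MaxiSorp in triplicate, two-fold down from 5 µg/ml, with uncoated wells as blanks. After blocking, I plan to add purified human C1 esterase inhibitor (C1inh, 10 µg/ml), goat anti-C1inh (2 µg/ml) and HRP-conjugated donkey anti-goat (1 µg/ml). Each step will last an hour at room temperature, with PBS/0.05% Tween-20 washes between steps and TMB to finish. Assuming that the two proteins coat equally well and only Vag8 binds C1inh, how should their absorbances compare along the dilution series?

Colour should develop only where the coat retains C1inh and, through it, both antibodies. C1inh at 10 µg/ml is roughly 100 nM, an ample supply relative to the small amount of functional protein on a well, so the signal should mainly follow the amount of coated Vag8.

One alternative is that an antibody sticks directly to Vag8, which would also give a signal that falls with dilution. To matter, this would require appreciable immunoglobulin binding by Vag8, or cross-reactive antibodies abundant enough to work at only 1 to 2 µg/ml total IgG, after blocking and Tween washes. Nothing here suggests either. Reactivity with the His tag or shared bacterial contaminants, and general stickiness of refolded protein, would tend to show on BrkA too. Direct binding is therefore unlikely to shape the result, and a few Vag8 wells without C1inh would demonstrate this nicely for the class.

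The highest coating concentrations may approach the capacity of the plastic, or the TMB signal may reach the reader's limit. That would flatten the top of the curve without obscuring the difference between the proteins.

Vag8 should give a strong absorbance at 5 µg/ml, perhaps level over the first dilution or two, and then fall progressively towards the blank. BrkA should stay near the uncoated wells throughout. The gap will be widest at high coating concentrations and close as Vag8 is diluted out.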